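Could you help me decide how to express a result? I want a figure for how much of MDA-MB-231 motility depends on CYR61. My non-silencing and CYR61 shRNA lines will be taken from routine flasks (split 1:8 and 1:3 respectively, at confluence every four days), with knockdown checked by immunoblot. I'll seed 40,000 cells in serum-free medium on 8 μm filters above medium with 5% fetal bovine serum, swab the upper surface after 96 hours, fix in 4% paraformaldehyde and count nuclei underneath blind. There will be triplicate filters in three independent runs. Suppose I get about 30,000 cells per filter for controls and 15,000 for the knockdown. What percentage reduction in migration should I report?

The arithmetic gives 50%, but I need to think about what puts a nucleus under the filter after 96 hours. It may belong to a cell that crossed or to a descendant of one, and cells underneath are sitting in 5% serum. Serum also diffuses into the upper chamber well before four days, weakening the gradient and allowing division on both sides.

Could a growth difference be large enough to matter? It would need to be twofold over four days to explain the whole result, and the split ratios give me an estimate. Controls regain confluence from 1:8 in four days, while the knockdown does so from 1:3. Assuming similar densities at confluence, that means doubling times of roughly 32 and 61 hours, and a roughly 2.7-fold difference in expansion over exactly the length of the assay.

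If that carried over in full, equally motile knockdown cells would give about 11,000 nuclei against 30,000 controls. Growth will probably be slower in the inserts, but even three-quarters of those growth rates would produce about a twofold gap. Division or survival could therefore account for much or all of the difference. I can't simply divide it out, because I don't know when the cells crossed or how fast they grew there. Neither the immunoblot nor blind counting separates these explanations.

I wouldn't report any percentage reduction in migration from these data. They support only the statement that there were 50% fewer cells beneath the filter at 96 hours, in a line that also grows more slowly. To get a motility figure, I'd shorten the assay to roughly 6 to 16 hours and normalise to total viable cells in parallel unswabbed inserts. Tracking individual cells by time-lapse would also measure movement directly. The true reduction could be well below 50%, or zero.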